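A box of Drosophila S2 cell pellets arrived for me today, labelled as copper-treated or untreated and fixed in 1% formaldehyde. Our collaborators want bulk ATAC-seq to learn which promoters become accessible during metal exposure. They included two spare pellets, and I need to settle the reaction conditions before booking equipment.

My habit is to tagment at 37 °C, but after fixation that can cost promoter signal. Although 55 °C lowers transcription start site enrichment in native nuclei, it raises it around 1.5-fold in fixed ones. I'll aim for 55 °C for 30 minutes, accepting more mitochondrial reads and slightly less enhancer coverage. Fly cells may differ from the human cells behind this advice, so I'll try both temperatures on the spares, comparing aggregate start-site peak height over coverage 2 kb away. Whichever wins will apply to the entire box.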